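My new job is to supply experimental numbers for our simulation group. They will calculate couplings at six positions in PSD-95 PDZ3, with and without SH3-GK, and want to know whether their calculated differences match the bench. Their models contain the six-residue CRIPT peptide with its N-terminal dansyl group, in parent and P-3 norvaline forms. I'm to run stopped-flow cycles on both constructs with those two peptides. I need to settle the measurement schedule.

Do I need a longer peptide too? I would if we were asking how SH3-GK affects PDZ3 recognition in general. The mostly reversed signs seen with the dansylated hexapeptide give way to weaker, closer maps on native extension, so that claim takes two lengths.

But the simulated ligand is the very molecule going into my syringe, dansyl included. Whatever is particular to that complex is part of what the calculation has to reproduce. Fifteen-residue data would have no calculated counterpart, and keeping the peptide the same across constructs is the control I need.

That leaves seven proteins per construct, counting wild type, each with two peptides, for twenty-eight Kd values per round. I'll match the simulated temperature and use koff/kon, taking the fast phases together wherever PDZ3-SH3-GK shows two. Each coupling is the energetic cost of norvaline in the mutant less its cost in wild type. Then I'll subtract between constructs and propagate errors, treating gaps under about 0.3 kcal/mol as unresolved if each coupling carries about 0.1.

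I'll schedule three full rounds with the hexapeptides only.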